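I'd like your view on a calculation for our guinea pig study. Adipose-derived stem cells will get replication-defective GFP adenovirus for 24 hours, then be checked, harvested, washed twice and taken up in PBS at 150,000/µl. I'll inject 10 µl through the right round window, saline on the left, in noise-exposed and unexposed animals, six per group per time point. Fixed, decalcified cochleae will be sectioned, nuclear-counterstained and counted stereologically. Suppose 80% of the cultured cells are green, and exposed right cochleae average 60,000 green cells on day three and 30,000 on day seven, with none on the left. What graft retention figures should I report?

Counting green cells measures retention only if the label stays visible in donor cells and stays out of host cells. Your injection contains 1.5 million cells, of which 1.2 million are green, so that smaller number is the matching denominator.

Adenoviral GFP is episomal and lasts best in nondividing cells, whereas yours can divide. Could label loss explain the decline? Half the green cells would have to fall below detection in four days. Transduced cells usually carry several vector copies, GFP is fairly stable, and rapid proliferation in perilymph is unlikely. Fading should therefore be a modest contributor in the first week, although it would matter over several weeks.

Carried-over virus could also label the host, since a replication-defective vector can still transduce cochlear cells, and the saline ear wouldn't reveal that. However, removing the medium, harvesting and washing twice should cut free virus by roughly ten-thousandfold or more, and most cell-bound virus will have been internalized. At an illustrative 100 infectious units per cell, that leaves at most around 15,000 free units, only a fraction of which would transduce anything. That is unlikely to account for 60,000 cells, though testing the final wash on permissive cells is worthwhile if your vector dose is much higher.

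Noise-damaged tissue can autofluoresce, but the negative left ears in exposed animals argue strongly against that explanation.

I would report about 5% retention on day three and 2.5% on day seven, described as GFP-positive cells counted relative to GFP-positive cells injected. If unlabelled cells behave similarly, that corresponds to about 75,000 and 37,500 total graft cells. These figures include delivery losses, since 10 µl is comparable to the whole cochlear perilymph volume, so they shouldn't be presented as survival rates.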